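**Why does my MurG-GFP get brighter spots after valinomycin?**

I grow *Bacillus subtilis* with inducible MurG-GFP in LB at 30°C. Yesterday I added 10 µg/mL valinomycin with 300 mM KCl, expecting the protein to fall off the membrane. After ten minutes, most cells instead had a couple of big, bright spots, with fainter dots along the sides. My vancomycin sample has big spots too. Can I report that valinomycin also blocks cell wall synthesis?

**Best answer:** No, because depolarization alone can produce those spots. MurG apparently binds without the membrane potential and follows fluid membrane domains. Depolarization clusters MreB, which is thought to gather some domains into large patches while leaving others intact.

Since both drugs give large foci, look between them. Score large foci, small foci and cytosolic fluorescence separately at 10 and 30 minutes, skipping cells that have lost phase density. Valinomycin leaves small foci, your faint dots, although they dwindle with time. Vancomycin abolishes them. Nisin, which binds lipid II and makes pores, also sends MurG into the cytosol.

Confirm depolarization with both DiSC3(5) and GFP-MinD, including a KCl-only control. Then overlay two GFP-MreB images taken 30 seconds apart, judging only unclustered, membrane-bound signal. Expect continued movement with valinomycin and complete overlap, meaning arrested wall synthesis, with vancomycin.

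Rest your report on those tests. The MurG patterns are qualitative, come from one drug per class, and differ from earlier descriptions of MurG as insensitive to depolarization.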